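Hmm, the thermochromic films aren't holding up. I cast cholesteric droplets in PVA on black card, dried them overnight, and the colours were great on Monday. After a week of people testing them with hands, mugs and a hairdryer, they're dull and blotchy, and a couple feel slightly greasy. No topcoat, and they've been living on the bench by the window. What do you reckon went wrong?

The greasiness suggests liquid crystal is leaking out. Bare PVA softens with moisture from fingers and mugs, then pressure and hairdryer heat rupture the droplets. Skin oils and sunlight probably added to the dullness. Check an untouched corner: if that has faded too, suspect light or the card soaking up the mixture.

Those films are unlikely to recover, so recast on black plastic or sealed card, with more PVA if fresh films mark a tissue. Dry for a day or two, then cover with clear adhesive polyester, sealing the edges. Avoid solvent sprays, which can attack the droplets.

Store them in a drawer, swap the hairdryer for a bag of warm water, and keep one untouched for comparison.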